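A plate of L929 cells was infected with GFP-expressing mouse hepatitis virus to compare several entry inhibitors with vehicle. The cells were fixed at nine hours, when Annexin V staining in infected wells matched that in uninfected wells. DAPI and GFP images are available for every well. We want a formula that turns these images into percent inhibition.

Let N be the total number of nuclei. Among cells that have expressed the reporter, let G nuclei lie in regions that are still green and D lie in attached syncytia that have died and gone dark. The fraction with established infection is then (G + D) / N, and a GFP score misses D / N.

That term matters late in a fusing, lytic infection. Around and after the GFP peak, roughly 20 to 24 hours in this system, D must be sought by finding nuclear clusters in DAPI alone.

This plate was fixed at nine hours, with no excess of the death marker. Infection has not yet killed cells, so D is effectively zero and the fraction reduces to f = G / N. The ordinary GFP score is appropriate.

Segment the nuclei, keeping large clumps, set the GFP threshold from uninfected wells, and calculate f for each well. Scaling the treatment effect to the range between the plate's control means gives percent inhibition = 100 × (f in vehicle − f in treated) / (f in vehicle − f in uninfected). Report N per imaged area too, to flag compound toxicity.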